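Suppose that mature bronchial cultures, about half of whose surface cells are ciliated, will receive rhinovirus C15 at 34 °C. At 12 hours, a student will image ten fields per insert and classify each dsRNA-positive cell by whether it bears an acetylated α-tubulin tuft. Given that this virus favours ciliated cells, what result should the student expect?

Notice that the classifying feature must survive the treatment. Stressed cells often lose such features and are then entered under another name. Neutrophils, for instance, release myeloperoxidase during isolation, so analysers that identify them by this enzyme report some as monocytes.

Here infection supplies the stress, and the tuft is what may be lost. The student should be prepared for a misleadingly low ciliated fraction, with an apparent population of infected non-ciliated cells. The size of the shortfall cannot be predicted.

By 12 hours, rhinovirus C can scatter apical tubulin through a ciliated cell while its nucleus remains positive for FOXJ1. The student should therefore define the lineage by FOXJ1 and describe cilia separately. Because laboratories report differing results, the effect needs confirming locally. Immature cells also carry FOXJ1 without tufts, so compare the tuftless proportion of FOXJ1-positive cells among infected cells, uninfected neighbours and mocks. An excess in infected cells, especially with dispersed tubulin, would favour damage over immaturity.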